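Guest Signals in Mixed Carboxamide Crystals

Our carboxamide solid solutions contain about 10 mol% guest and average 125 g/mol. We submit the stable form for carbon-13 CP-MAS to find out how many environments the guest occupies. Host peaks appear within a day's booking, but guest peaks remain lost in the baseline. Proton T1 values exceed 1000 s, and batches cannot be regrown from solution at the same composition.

Dry-mill these powders with copper(II) chloride, because longer averaging gains too little.

1. Add 1.75 mg of anhydrous CuCl2 per 100 mg (1.6 mol%) to provide paramagnetic relaxation.
2. Ball-mill at 30 Hz for 30 minutes. Even without solvent, T1 can drop to roughly 1 s with the polymorph retained.
3. Compare diffraction against reserved powder, since the recipe is not widely tested.
4. Remeasure T1 and wait 1.3 × T1 between scans, for up to about thirtyfold better signal-to-noise.
5. Verify populations independently, as milling could shift them.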